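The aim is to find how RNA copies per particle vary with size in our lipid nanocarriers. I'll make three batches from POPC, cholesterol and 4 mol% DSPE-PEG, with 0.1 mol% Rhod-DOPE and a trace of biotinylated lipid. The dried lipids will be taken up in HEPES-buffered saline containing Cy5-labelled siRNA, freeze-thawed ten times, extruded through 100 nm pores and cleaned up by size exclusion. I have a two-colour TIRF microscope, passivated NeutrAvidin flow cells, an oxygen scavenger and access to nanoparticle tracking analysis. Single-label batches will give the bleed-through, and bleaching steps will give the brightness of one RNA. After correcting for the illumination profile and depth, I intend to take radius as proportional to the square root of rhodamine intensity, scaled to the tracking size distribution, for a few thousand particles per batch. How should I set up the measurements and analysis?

My size axis depends on rhodamine intensity tracking the area of a single bilayer. Multilamellar particles would look too large and too empty, but ten freeze-thaws, PEG lipid and 100 nm extrusion should leave few of them. With no cationic or ionisable lipid, I also have no reason to expect dense lipid-RNA cores, so the square root is appropriate. POPC and cholesterol should distribute the dye evenly enough, and 0.1 mol% is too dilute for appreciable self-quenching.

Energy transfer to Cy5 could make loaded vesicles look smaller, but the RNA should sit in the lumen, mostly beyond transfer distance. Free RNA is unlikely to inflate the counts after size exclusion, passivation and colocalisation. Bleed-through, uneven illumination and evanescent decay are already covered. Tracking analysis tends to miss the smallest vesicles, so I trust absolute radii less than relative ones, although a wrong scale factor would leave the scaling exponent unchanged.

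Passive loading should give low counts, roughly two copies in a 100 nm vesicle at 10 µM RNA. Many small vesicles will therefore be truly empty, and those zeros are data. Such counts also suit calibration by bleaching steps and make Cy5 self-quenching unlikely.

I'll go ahead as planned, tethering vesicles sparsely and imaging fresh fields in scavenger buffer, Cy5 first and then rhodamine, at the settings used for calibration. I'll detect particles in rhodamine, integrate background-subtracted Cy5 at every position, apply my corrections and divide by the single-RNA brightness. For each batch, I'll fit mean copies as a power of radius on the untransformed counts, empties included, and report the spread across the three batches. An exponent near three, or slightly above because the bilayer takes up room, would indicate volume capture, while one near two would suggest membrane association.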